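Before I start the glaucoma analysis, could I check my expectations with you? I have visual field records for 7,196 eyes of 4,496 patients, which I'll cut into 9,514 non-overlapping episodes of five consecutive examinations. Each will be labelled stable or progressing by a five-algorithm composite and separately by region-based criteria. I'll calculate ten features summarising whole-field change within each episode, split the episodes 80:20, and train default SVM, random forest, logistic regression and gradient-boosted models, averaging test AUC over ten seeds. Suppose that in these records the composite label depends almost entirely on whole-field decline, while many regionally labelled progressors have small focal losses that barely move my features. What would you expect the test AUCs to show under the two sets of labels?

I'll follow the records through each step and ask what else it does to them. Labelling with the composite effectively sets a threshold on whole-field decline, which my features also measure from the same five examinations. That makes the task close to reconstructing a rule. Summarising the whole field, meanwhile, dilutes focal loss: a 5 dB drop at three of roughly 50 locations shifts the mean by only about 0.3 dB, within ordinary test variability. No classifier can recover spatial information that has already been averaged away.

Splitting by episode also puts some patients in both training and test sets, so I wonder about leakage. To change the comparison, the models would have to recognise patients and infer their labels much better under one definition. Yet there are only about 2.1 episodes per patient and 1.3 per eye, no examinations are shared, and ten change summaries make a poor fingerprint. I expect slight optimism, far too little to create or erase the gap. Grouping the split by patient is still an easy improvement.

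I would expect all four models to give very high AUCs under the composite labels, roughly 0.95 or above, and clearly lower ones under the regional labels. The latter should remain above chance, because some regional progressors will also decline globally, with the exact value depending on how many are purely focal. The choice of label should matter more than the choice of model. That pattern would show how well these features match each definition, without establishing that the composite better captures true progression.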